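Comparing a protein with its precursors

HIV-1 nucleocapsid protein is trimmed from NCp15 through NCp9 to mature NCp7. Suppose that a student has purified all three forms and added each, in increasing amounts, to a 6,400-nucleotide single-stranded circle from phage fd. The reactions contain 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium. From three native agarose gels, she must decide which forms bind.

Ranking the proteins by how much they retard DNA would wrongly make NCp7 look inactive. Mobility depends on shape as well as mass and charge. Under these conditions, NCp7 draws each open coil together so tightly that the complex overtakes free DNA.

Begin by converting every lane to nucleotides per protein, dividing the 3 µM nucleotide concentration by the protein concentration. Then mark the free circle's position and measure displacement in both directions. Expect NCp7 to increase mobility progressively until there are about 8–10 nucleotides per protein. NCp15 coats the circle and slows it. NCp9 produces fast complexes at low doses but aggregates much more readily than NCp7. All three patterns show binding.

Tabulate smears and well signal separately, because they reflect particles joining together. Surplus protein, concentrated reactions, low salt, lack of magnesium and broken circles all favour that step. To test the interpretation, lower DNA and protein together, which should move NCp7 signal from the smear into the leading band. Confirm the smaller particles by light scattering.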